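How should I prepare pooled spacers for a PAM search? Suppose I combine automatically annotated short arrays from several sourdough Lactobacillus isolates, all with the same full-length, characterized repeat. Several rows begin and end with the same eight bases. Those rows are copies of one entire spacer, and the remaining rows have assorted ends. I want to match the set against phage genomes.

Collapse the copies and keep your boundaries. Shared ends signal misassigned repeat when nearly all the different spacers, oriented alike, carry the same terminal block. Your matching rows are a single spacer listed several times, so those bases are real spacer sequence, and your repeat is already complete. Retain one copy of each spacer and search both phage strands for close, full-length matches. Drop redundant targets and hits inside arrays, orient the rest consistently, and build your PAM logos from the bases immediately outside the existing boundaries.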